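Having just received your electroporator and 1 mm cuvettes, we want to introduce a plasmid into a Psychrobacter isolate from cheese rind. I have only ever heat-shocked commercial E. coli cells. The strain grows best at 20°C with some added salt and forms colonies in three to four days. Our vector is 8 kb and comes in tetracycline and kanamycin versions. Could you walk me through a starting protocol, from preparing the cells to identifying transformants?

I would start with cold sucrose washes, a 1.8 kV pulse and the kanamycin version, treating these as settings to optimise. First check that the vector has an origin that works in Psychrobacter, since ordinary E. coli cloning origins may not. Also plate your isolate on 10 to 100 µg/mL kanamycin and choose about twice the lowest concentration that stops growth, as salt weakens the drug. If it is resistant, test tetracycline at 2 to 20 µg/mL.

1. Grow 100 mL in your usual medium at 20°C to an OD600 of 0.4 to 0.6, then chill for 15 minutes.
2. Spin at 4,000 g for 10 minutes at 4°C. Wash three times in 50 mL of ice-cold 300 mM sucrose, which removes salt while protecting the cells.
3. Resuspend in about 300 µL of the same solution and use fresh.
4. Mix 50 µL with 100 to 500 ng of salt-free plasmid in no more than 2 µL. Transfer to a chilled cuvette, tap out bubbles and dry the outside.
5. Pulse at 1.8 kV, 25 µF and 200 ohms, expecting 4 to 5 ms. Pulse a no-DNA control too.
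6. Immediately add 1 mL of growth medium and shake for four hours at 20°C. Do not warm to 37°C.
7. Plate 100 µL and the concentrated remainder on selective agar, plus dilutions without antibiotic to check survival. Incubate at 20°C for up to ten days.
8. Restreak colonies on selection, confirm by PCR, and recover the plasmid into E. coli to show that it is intact.

Arcing usually means residual salt, so add another wash. If few cells survive, drop to 1.25 to 1.5 kV. If survival is good but nothing transforms, try 1 µg of DNA, overnight recovery and plasmid from a dam/dcm-negative E. coli strain to reduce restriction. Conjugation is the best fallback, provided the vector carries an oriT.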